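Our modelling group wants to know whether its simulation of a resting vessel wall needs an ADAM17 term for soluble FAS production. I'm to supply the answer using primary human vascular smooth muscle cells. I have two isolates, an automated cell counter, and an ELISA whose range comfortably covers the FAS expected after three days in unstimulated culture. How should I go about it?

Basal output might seem too low to measure, but the assay's range takes care of that. The harder part is that I may have to report that an enzyme doesn't matter to a process lasting days. Any such claim depends on having disabled it for the entire period. If I merely add something that works in short, induced reactions, unchanged output could reflect my method's limits.

The handy choice here would be BB-94 or GM6001, and it would lead the modellers to omit a real contribution. Even at 10 and 50 µM respectively, replaced daily, they only modestly reduce FAS release from these cells, while depleting ADAM17 clearly reduces it. Why remains an open question. Their failure can't justify leaving ADAM17 out.

I'll base the answer on stable knockdown with two independent lentiviral shRNAs, plus untransduced, empty-vector and non-targeting controls. I'll start at one infectious unit per cell with magnet assistance, then allow 48 hours each for expression, puromycin selection and recovery. Fresh medium goes on for 72 hours, with ADAM17 blotted at either end and FAS divided by cell count. Each isolate gets three biological replicates.

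For corroboration, I'll compare TIMP-3 overexpression with TIMP-1, TIMP-2 and empty vector, watching caspase-3 for toxicity. Inhibition unique to TIMP-3 would fit. If both shRNAs reduce release, I'll tell the group to include an ADAM17-dependent term.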